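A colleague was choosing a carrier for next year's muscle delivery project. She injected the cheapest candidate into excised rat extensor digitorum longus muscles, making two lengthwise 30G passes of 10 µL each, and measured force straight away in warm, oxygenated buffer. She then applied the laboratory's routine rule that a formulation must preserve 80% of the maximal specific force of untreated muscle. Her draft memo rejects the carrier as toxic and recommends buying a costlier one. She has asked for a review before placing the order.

Hold the order, because plain saline would probably fail this rule too. Two lengthwise punctures can be expected to leave a muscle this small with about 70% of its maximal force. The loss far exceeds the needle's share of the cross-section, possibly because each track cuts across many oblique fibers, although that explanation is untested. Even tolerated solutions may leave only around 60–65%.

Run untreated, needle-only, saline and carrier groups with matched handling times. Fix the number, length and direction of passes, and compare force at 100–200 Hz, where the injury shows most clearly. Needle-only against untreated measures the puncture cost. Saline against needle-only measures the fluid cost, which should be negligible at 20 µL. If it is large, examine the solution and volume.

Base the purchase on carrier force divided by saline force, applying the 80% rule to that ratio with its confidence interval. Include absolute specific forces in the memo. The expected puncture loss has limited evidence behind it, so dividing the existing results by 0.7 cannot replace these controls.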